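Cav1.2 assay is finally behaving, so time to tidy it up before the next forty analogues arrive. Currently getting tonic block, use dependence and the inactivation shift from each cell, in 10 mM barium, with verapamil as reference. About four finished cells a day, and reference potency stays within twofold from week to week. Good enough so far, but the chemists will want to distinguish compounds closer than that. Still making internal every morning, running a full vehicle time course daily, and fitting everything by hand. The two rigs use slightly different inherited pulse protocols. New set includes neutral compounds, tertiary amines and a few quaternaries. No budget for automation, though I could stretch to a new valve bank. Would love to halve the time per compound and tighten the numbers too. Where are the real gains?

The biggest gain is to stop fully profiling every compound. Screen all forty with one short protocol, and save inactivation curves for the best eight or so.

- Use the same protocol on both rigs, since potency depends on voltage history. Try holding at -80 mV, with 100 ms steps to +10 mV every 15 seconds, then twenty pulses at 1 Hz. Add a brief spell at -50 mV to catch inactivated-state binding.
- Script the fitting, rundown correction and acceptance criteria, validating against old recordings.
- Freeze single-use aliquots of internal at -80 °C and keep them on ice once thawed.
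- Run the full vehicle time course weekly per rig and with new batches, keeping a short vehicle baseline in every cell and regular verapamil checks.
- Handle quaternaries separately. They cross membranes poorly, so test them in the pipette before calling them inactive. Keep pH tight for the tertiary amines.

For precision, use two or three cumulative concentrations around the IC50, and interleave close analogues on the same rig and day. With a between-cell SD of 0.15 log units, resolving twofold takes about five cells each and 1.5-fold about twelve, so reserve that for decisions that matter.

Buy the valve bank only if solution exchange is what you wait for. First, split your existing verapamil results by rig, which may explain some of that twofold spread.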